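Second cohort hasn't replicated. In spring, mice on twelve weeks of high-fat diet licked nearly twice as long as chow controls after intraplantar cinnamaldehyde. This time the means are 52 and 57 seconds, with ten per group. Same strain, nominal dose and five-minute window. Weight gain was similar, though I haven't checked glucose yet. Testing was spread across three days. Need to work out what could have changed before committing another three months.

First find out which group moved relative to spring. My best bet is a change in effective cinnamaldehyde dose. If chow rose, you may be at a ceiling, whereas if the high-fat group fell, suspect a weaker stimulus or phenotype.

1. The solution may have differed. Cinnamaldehyde oxidizes in air and separates from aqueous vehicles. Compare lot, opening date, vehicle and mixing, and whether one preparation served all three days. Use a new bottle, prepare it daily and mix before each injection.

2. Spring may have overestimated the effect. Licking is variable, and ten per group gives an imprecise estimate. Plot individual mice and compare the two diet effects with confidence intervals and a diet by cohort interaction. The cohorts may disagree less than the means suggest.

3. Testing days may have masked it. Plot by day, order, cage and injector, checking that both diets ran each day. A decline across days would also implicate the solution. Rescore some videos from both cohorts blind, and balance future sessions for diet, with matched habituation and room temperature.

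4. The metabolic phenotype may be milder. Similar weight gain doesn't guarantee similar glucose intolerance or neuropathy. Measure glucose and insulin after a five to six hour fast, ideally with a glucose tolerance test. Confirm sex, starting age, supplier, substrain and both diet formulations too.

If you still have the mice, keep them on their diets. Do the plots and glucose this week, and pilot fresh cinnamaldehyde at a quarter, half and the full dose in a few naive chow mice. Then, if your protocol permits, test a submaximal dose in the cohort's other paw. If the metabolic changes are weak, another four weeks of diet is cheaper than restarting. Von Frey thresholds and terminal skin fiber density would give independent evidence of neuropathy.

If everything checks out, treat the spring result as unconfirmed, and power any third cohort for a smaller effect, with several cages per diet.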